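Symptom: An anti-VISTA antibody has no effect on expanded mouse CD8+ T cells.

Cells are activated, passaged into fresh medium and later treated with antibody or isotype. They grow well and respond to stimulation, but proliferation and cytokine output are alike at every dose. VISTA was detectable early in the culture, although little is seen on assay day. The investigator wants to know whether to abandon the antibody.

The usual response is to try another clone or conclude that activation turns VISTA off, but both overlook the passage. Activated cells can express VISTA for more than two weeks. Thinning them to standard growth densities, however, clears it from the surface inside 24 hours, leaving any clone without a target.

**Diagnosis.** Review each reseeding, including rests and the assay plate. Suspect any below about 3 million live cells/mL.

**Remedy.** Repeat with new cells, never seeding beneath that level. For example, 15 million cells belong in 5 mL or less. Use 96-well plates, starting with 200 µL per well and equal numbers across treatments. Refresh part of the medium as it becomes spent, keeping the volume fixed. If the readout requires sparse cells, dilute immediately beforehand and shorten the incubation.

**Confirmation.** The cutoff is a single-laboratory estimate, so test 0.5, 1, 2, 3 and 5 million/mL for staining and viability before seeding, next day and at the endpoint. Stain wells without treatment antibody, which can block detection. Judge the antibody only when those wells remain positive.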